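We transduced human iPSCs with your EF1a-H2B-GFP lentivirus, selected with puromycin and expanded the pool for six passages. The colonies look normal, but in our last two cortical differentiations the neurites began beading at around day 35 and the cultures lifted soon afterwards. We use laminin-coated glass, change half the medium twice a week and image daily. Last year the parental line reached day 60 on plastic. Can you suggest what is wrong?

My best bet is phototoxicity from daily imaging, with poor attachment to glass a close second. Repeated blue excitation can bead neurites, and maturing networks readily peel off laminin alone. Beading before lifting favours damage as the first event.

Next time, image once or twice a week at the lowest usable exposure, in phenol red free medium with temperature and CO2 control. Coat the glass with 0.1 mg/ml poly-L-ornithine, or 0.1% PEI in borate buffer, rinse thoroughly, then add 10 to 20 µg/ml laminin. Include 1 µg/ml laminin in feeds weekly. Fill spare wells with sterile water to limit evaporation, and feed three times a week if the medium yellows.

The less likely cause is the pool itself, through high H2B-GFP expression or an abnormal clone taking over during selection. To separate these, differentiate parental and labelled cells together on both glass and plastic, with imaged and unimaged plates of each. Failure only after imaging points to light, failure of both lines on glass points to coating, and failure of labelled cells everywhere points to the pool. If you have surviving cultures, compare imaged and unexposed fields now.

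If the pool is responsible, check mycoplasma and karyotype, then sort for dim cells or retransduce at an MOI of about 0.3. If glass remains troublesome, polymer coverslip dishes hold neurons better and still image well.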